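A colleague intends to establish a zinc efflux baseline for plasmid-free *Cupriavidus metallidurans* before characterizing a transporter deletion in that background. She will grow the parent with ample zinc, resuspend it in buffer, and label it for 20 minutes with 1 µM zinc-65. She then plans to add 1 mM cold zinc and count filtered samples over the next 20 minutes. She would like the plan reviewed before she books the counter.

Most people would reach for the thousandfold excess too, expecting it to drive label out fastest. Here it would depress her baseline. The cold zinc is itself a metal dose, and this zinc-replete parent in buffer has an initial net efflux roughly 40% slower at 1 mM than at 0.1 mM. It would look like a weak exporter before any gene was removed. Her labeling and timing can stay. She should lower the chase to 0.1 mM and record the baseline as a net rate at that dose.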